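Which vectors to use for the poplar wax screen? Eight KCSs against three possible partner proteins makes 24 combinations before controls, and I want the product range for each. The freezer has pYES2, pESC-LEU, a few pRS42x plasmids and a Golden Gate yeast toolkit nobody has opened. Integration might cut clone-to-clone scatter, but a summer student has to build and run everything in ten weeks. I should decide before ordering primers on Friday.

I'd put the eight KCSs in pRS426 and the three partners in pRS425, all behind the constitutive GPD (TDH3) promoter, then cotransform and select on medium lacking uracil and leucine. That takes only eleven constructs, and with the empty vectors you get 36 strains covering every pair and control. Plasmid scatter affects amounts much more than product range, so integration can wait.

Galactose induction can understate product range: maize pairs can stop at 28:0 after 48 hours under GAL1, yet reach 30:0 after 72 hours under GPD on glucose. Poplar may differ, so pilot one CER6-like pair both ways.

For Friday's primers:

- Add the toolkit's TDH3 promoter and a terminator to both backbones, or get ready-made p426GPD and p425GPD.
- Add 20 to 25 base overlaps for Gibson assembly, and a short A-rich stretch before each start codon.
- Keep the native stop codons, since tags can affect activity.
- Include Arabidopsis CER6 and CER2 as a positive control, which should give 30:0.
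- Also clone the control and pilot pairs into pYES2 and the GAL1 site of pESC-LEU.

Use a ura3 leu2 diploid with its native elongase intact, such as INVSc1 or BY4743. Grow three independent transformants per strain in 10 to 20 mL of selective 2% glucose, and harvest after 72 hours at 30 °C. For GAL1, preculture INVSc1 in 2% raffinose, dilute to an OD600 of 0.4 with 2% galactose, and harvest after 48 hours. Add an internal standard before making methyl esters, and check that the GC method reaches at least 34:0.

Allow three weeks for cloning, two for transformation and a pilot, three for the screen and two for repeats, including key pairs in the second diploid. Have the student run the positive control first to settle the culture volume, and book GC time for about 150 samples now.

The alternatives are better in these cases:

- The full Golden Gate kit is worthwhile if you later need to compare small differences in yield or add more genes. Integrants are steadier, but single copies may lose your faintest, longest products, and an untested kit could eat much of the summer.
- pYES2 and pESC-LEU will do if the GPD backbones are delayed, but treat their chain-length ceilings as provisional.
- pRS423 is useful for a third gene in a his3 host.

If a KCS looks inactive, check a tagged version by immunoblot, then try it alongside CER6, since it may need longer substrates than yeast supplies.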